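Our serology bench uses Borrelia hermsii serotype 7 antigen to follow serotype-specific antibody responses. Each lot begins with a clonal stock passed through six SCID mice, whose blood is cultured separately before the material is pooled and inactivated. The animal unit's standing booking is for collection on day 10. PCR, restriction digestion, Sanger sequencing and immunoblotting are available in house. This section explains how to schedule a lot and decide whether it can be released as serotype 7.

1. Type the inoculum and save its DNA. Every later comparison depends on this reference.
2. Move collection to the earliest day that gives enough material, and keep outgrowth short. This step matters most. Gene conversion needs no antibodies, so variants build up while the founder persists, and you should expect most day-10 cultures to be detectably mixed. Multiplying the switching rate by the number of generations predicts a few percent at most, but that estimate is not a safe guide to purity.
3. Choose the day by typing serial samples in a pilot, starting at day 3. Support for undetectable switching that early comes from immunocompetent mice and is untested in SCID mice. The day-10 expectation also rests on little evidence, covering one strain, one serotype and one large dose.
4. Amplify the vmp expression locus from each culture separately, because pooling can hide a mixed culture. Run undigested and digested products next to the inoculum. After ruling out partial digestion, suspect a mixture if extra bands accompany the founder pattern or the fragment sizes total more than the amplicon.
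5. Read the chromatograms for overlapping peaks. A best match to serotype 7 does not show that it is alone.
6. Settle ambiguous reads by deep sequencing or cloning the amplicon. With n clones, the chance of detecting a variant at fraction f is 1 − (1 − f)^n, so finding a 5 percent variant with 95 percent probability takes about 60 clones.
7. Pool only cultures that satisfy the assay's purity requirement, then confirm the protein by immunoblot. How much mixtures affect serology is unknown, and rejected cultures may still suit assays that ignore serotype.
8. If few cultures pass, collect earlier or reclone by limiting dilution and type again. Consider recombinant Vmp when specificity must be strict. Expansion directly in culture spares mice but still needs typing, because switching occurs there too.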